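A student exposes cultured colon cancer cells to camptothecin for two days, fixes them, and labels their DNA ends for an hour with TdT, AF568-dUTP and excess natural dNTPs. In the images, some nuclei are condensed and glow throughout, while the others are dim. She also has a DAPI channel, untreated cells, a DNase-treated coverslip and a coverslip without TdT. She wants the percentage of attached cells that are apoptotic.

These images arise as TdT builds tails on free 3′ ends, choosing a fluorescent or a natural nucleotide at each addition. A simple model connects that choice to the measurement.

1. Let D and N be the dye and natural nucleotide concentrations, and let r be the enzyme's relative efficiency with the dye nucleotide. The chance that an addition carries dye is p = rD/(rD + N). Bulky dyes appear to make r small, although its value is uncertain here.

2. If additions are independent, a tail of L nucleotides is entirely dark with probability q = (1 − p)^L. Excess natural nucleotides lower p, and brief reactions limit L. Both raise q.

3. Of M ends, an average of M(1 − q) carry dye. Anyone counting individual breaks therefore loses the fraction q. This is the reasoning behind using 50 µM dye-dUTP, only 10 µM dNTPs and about 12 hours at 37 °C for such counts.

4. The student, however, is classifying whole nuclei. A nucleus holds an average of MLp dyes, and the probability that all its tails are dark is q^M.

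5. Apoptotic fragmentation makes M enormous. Thus q^M is negligible, and the summed signal is strong even when many tails lack dye. Dark ends do not turn into missed cells, so her one-hour reaction is adequate.

6. She should outline nuclei in the DAPI channel and measure the mean AF568 intensity of each. She then sets one threshold above the no-TdT background, checking that DNase-treated nuclei exceed it and healthy-looking untreated nuclei fall below it.

7. The required percentage is 100 × positive nuclei / all nuclei scored. She checks that the positives have apoptotic morphology and compares treated with untreated cultures across replicates.

She can score the coverslips she already has, with no change to the staining.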